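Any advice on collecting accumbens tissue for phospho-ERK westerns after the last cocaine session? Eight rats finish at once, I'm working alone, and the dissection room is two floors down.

Stagger the session starts by 10 to 15 minutes so that the rats no longer finish together. ERK phosphorylation changes within minutes and responds to handling and novelty, so a queue of eight could create a difference as large as your cocaine effect. Start staggering several days beforehand, and balance groups across the order.

Choose one interval from session end to decapitation, as short as you can reliably manage, and record the actual times, including each rat's last infusion. If your protocol and facility allow it, decapitate in a separate room near the chambers, freeze the whole brain there and dissect another day. That takes the two floors out of the experiment.

- Use rapid decapitation without anaesthesia if you are trained and approved, because anaesthetics and CO2 alter phosphorylation.
- Remove the brain within about 60 to 90 seconds and freeze it in isopentane on dry ice at around −40 °C for 20 to 30 seconds. Much colder or longer tends to crack it. Store it at −80 °C.
- Cut 300 µm to 1 mm frozen slices and take 1 to 1.5 mm punches, using the anterior commissure as your landmark. Keep the punches frozen.
- Sonicate straight into hot 1% SDS with phosphatase inhibitors, and heat for five to ten minutes. Cold RIPA with protease and phosphatase inhibitors is the alternative if you need gentler extraction.
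- Block with BSA and normalize phospho-ERK to total ERK, quantifying the two bands separately.

If you must use the downstairs room, widen the stagger to about 20 minutes, carry one rat at a time in a covered cage, and habituate them all to the trip for several days. Treat controls identically. If the starts can't be staggered, split the final session over several balanced days with two rats each.

Label the foil and tubes the night before, and time a full rehearsal, including the stairs and cleaning the guillotine. That time sets your real stagger.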